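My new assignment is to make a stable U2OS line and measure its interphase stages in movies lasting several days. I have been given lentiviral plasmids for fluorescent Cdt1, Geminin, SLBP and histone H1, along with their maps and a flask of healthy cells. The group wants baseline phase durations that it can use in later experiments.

These durations come from watching reporters rise and fall in whichever cells I engineer and keep, so my choices become part of the baseline. Using all four colors seems natural, but integrated H1-Maroon1 may slow U2OS growth. I will excise it before packaging, since the other three distinguish G1, S and G2. I will also reject Geminin-low cells with peak Cdt1 and SLBP, because these apparent G1 cells are often quiescent or senescent. The histone effect is not firmly established, and I will test my line's growth against untransduced cells.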